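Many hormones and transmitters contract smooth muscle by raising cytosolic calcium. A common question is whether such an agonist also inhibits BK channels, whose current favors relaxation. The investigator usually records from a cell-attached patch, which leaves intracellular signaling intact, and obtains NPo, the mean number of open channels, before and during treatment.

Hold calcium high before applying the agonist, since its own calcium signal can otherwise activate the channels and mask inhibition. Add 1 µM ionomycin to saline containing 1.8 mM calcium, await stable activity, and then introduce the agonist with ionomycin maintained. Fractional inhibition equals 1 − NPo(combined)/NPo(ionomycin alone). This arrangement forestalls another calcium rise, supplies enough openings for a decline to show, and preserves calcium-dependent signaling that chelation might disable. Because validation is limited, confirm by imaging that calcium stays level. The result does not establish the physiological size of the inhibition.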